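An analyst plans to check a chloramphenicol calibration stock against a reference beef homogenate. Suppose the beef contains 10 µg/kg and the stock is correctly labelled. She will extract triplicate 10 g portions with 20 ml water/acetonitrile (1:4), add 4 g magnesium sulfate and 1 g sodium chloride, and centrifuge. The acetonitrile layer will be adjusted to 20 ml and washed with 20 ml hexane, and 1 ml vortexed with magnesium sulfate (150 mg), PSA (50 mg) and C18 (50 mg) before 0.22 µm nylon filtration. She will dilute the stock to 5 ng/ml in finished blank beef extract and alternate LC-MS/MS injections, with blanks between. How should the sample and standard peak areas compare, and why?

The nominal concentrations match. Each 10 g portion contains 100 ng of chloramphenicol, which gives 5 ng/ml if it all reaches the 20 ml extract. Taking 1 ml for cleanup doesn't change that concentration. Because the standard is made in finished blank extract, ion suppression should largely cancel, provided the blank beef is similar and the stock adds little solvent. Alternating injections handles drift.

What doesn't cancel is recovery, since only the sample's chloramphenicol passes through extraction and cleanup. Could much stay in the tissue or water? It is a small, neutral, moderately polar molecule that dissolves readily in acetonitrile, which also precipitates proteins and releases reversibly bound drug. The salts then drive it into the organic layer. With about 16 ml of acetonitrile against roughly 11 ml of water, including the meat's own, losing half would require a partition coefficient below one. Salting out should put it well above that, leaving a modest loss.

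The cleanup is similarly unlikely to remove much. Chloramphenicol is too polar for hexane, lacks the acidic group that PSA binds strongly, and is poorly retained by C18 or nylon from nearly neat acetonitrile. Hexane and acetonitrile are slightly miscible, so washing after making up to volume can shift the concentration, but probably only by several percent.

The sample and standard peak areas should therefore be about equal, with the sample probably a little lower, at roughly 80–100% of the standard. Both contain close to 5 ng/ml in essentially the same matrix. That result would support the stock's label and exclude a gross error such as a twofold misdilution. A shortfall of 10–15% would be consistent with ordinary recovery and would not justify relabelling the stock.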